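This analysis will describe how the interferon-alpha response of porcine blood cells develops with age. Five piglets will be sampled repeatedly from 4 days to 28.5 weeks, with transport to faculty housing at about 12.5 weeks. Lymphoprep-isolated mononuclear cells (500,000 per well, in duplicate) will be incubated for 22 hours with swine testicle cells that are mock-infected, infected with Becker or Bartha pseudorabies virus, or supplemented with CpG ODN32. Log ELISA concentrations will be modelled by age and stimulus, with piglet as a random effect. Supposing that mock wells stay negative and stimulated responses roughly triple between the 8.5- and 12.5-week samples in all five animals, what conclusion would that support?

This result would support an age-related increase, of roughly threefold between 8.5 and 12.5 weeks, in the capacity of these piglets' mononuclear cells to produce interferon-alpha on stimulation.

The move to faculty housing falls at the end of that interval, so we considered whether it could produce the rise. Blood drawn before transport cannot be affected by it. Blood drawn shortly afterwards would mainly reflect acute stress, and cortisol tends to reduce both the number and the output of plasmacytoid dendritic cells, the main producers in this assay. That would more likely hide a rise than create one. Priming by microbes in the new housing would need days or longer to develop, and a sample taken around the time of the move leaves little room for it to triple responses in all five animals. Transport is therefore an unlikely explanation.

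Negative mock wells show that the interferon depends on stimulation, and each piglet serves as its own baseline. A rise with both viruses and CpG points to a general gain in responsiveness. Because cell input is fixed, this could reflect a higher proportion of producing cells, more output per cell, or both.

We will report the fold change and confidence interval for each stimulus from the mixed model, show the five individual trajectories, and use the samples through 28.5 weeks to describe whether this maturation continues or levels off.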